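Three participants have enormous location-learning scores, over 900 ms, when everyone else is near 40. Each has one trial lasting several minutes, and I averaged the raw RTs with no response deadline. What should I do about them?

Keep the three participants and remove those trials, using a rule applied to everyone. A response lasting minutes is an interruption, and it can easily explain these scores: one three-minute trial among 200 adds about 900 ms to that condition's mean.

1. Return to the trial data and keep correct responses from the experimental blocks.
2. Remove RTs below 200 ms or above a generous ceiling, such as 3,000 ms for a typical singleton search. Raise that if your task normally takes seconds.
3. Remove RTs more than 2.5 SD from each person's mean within each condition. Apply the ceiling first, because the huge trials inflate the SD.
4. Recompute and plot the scores. You should lose only a few percent of trials, and I'd expect all three people to join the rest.

As a cross-check, calculate scores from condition medians, which one extreme trial barely affects. I'd keep trimmed means as the main analysis, since medians can be biased when trial counts differ between locations. If anyone remains extreme, inspect their accuracy and RTs after the interruption, and exclude them only under a criterion applied to the whole sample.

If you preregistered a cleaning rule, follow it and flag any additions. Otherwise, report that you chose the cutoffs after seeing the data, along with the percentage removed and the results with and without trimming. Next time, add a response deadline of about three seconds and offer breaks between blocks.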